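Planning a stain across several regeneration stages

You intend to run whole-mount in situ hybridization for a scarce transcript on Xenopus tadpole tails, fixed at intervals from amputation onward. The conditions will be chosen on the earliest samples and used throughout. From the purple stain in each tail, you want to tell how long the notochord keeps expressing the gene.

Conditions that stain a freshly cut notochord can miss scarce transcripts once the wound heals, so fading alone does not show lost expression. The evidence is qualitative, from two genes. Fix one-day tails, then cut the healed tip off half. Run both halves with antisense and sense probes, including fresh cuts to confirm the run worked. Treat signal shared by the sense probe as background. If both halves stain specifically, keep your protocol. If both are faint, try longer development, allowing for low or declining expression. If only recut notochords stain specifically, open your samples after fixation.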